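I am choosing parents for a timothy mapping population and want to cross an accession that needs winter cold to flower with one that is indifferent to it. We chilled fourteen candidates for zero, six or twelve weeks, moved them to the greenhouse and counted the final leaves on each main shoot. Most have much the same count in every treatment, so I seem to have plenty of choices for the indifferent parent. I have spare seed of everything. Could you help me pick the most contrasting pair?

Timothy often keeps nearly the same final leaf number even when cold brings heading forward by weeks or is essential for it. Your apparently indifferent candidates are therefore undetermined, and you could end up crossing two parents that both need cold. Measure their flowering before you choose.

1. Chill vegetative plants at 4–6 °C in short days for 0, 2, 10, 12 and 15 weeks, including known northern and southern checks. Stagger the starts so that all enter warmth together.
2. Grow them at 15–20 °C in 16 h days. Control this carefully, because northern types that need cold at 16 h can flower without it at 20 h, while 12 h can prevent flowering even after chilling.
3. Record heading dates and the proportion of plants heading for about 100 days. List those that never head.
4. Score tillers as vegetative, elongating or generative. An elongating tiller has a true stem with palpable nodes but a vegetative apex, so it does not count as flowering. Dissect doubtful tips.
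5. Calculate 100 × generative tillers ÷ total tillers, separately for main and side tillers. Chilling is saturated when these percentages and heading date stop improving. Main tillers get there first and can understate what the whole plant needs.
6. Call a candidate unresponsive if it heads equally quickly and completely without cold, facultative if cold advances or increases heading, and cold-requiring if only chilled plants head. Attach the photoperiod to each label. If nothing heads, retest in longer days.

Cross a cold-requiring candidate with an unresponsive one, or with the least responsive facultative one if none qualifies, and score the progeny at the same daylength. These conditions rest on limited greenhouse evidence, and heading can vary sharply between runs, so confirm that the checks separate and repeat the test before committing to the cross.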